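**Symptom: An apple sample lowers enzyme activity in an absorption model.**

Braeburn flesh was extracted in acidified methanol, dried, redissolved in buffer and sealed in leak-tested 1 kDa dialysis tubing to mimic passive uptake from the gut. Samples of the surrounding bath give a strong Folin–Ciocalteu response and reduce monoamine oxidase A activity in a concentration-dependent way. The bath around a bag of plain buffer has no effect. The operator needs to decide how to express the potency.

**Assessment:** The customary IC50 in gallic acid equivalents (GAE) is suitable here.

That unit can mislead when a clarified apple extract goes straight into the assay. Such extracts carry thaumatin-like protein, and their protein fraction inhibits the same enzyme, so phenolics may receive credit for its effect. In this setup, however, everything tested has crossed an intact 1 kDa membrane. A protein of roughly 26 kDa stays inside the bag, so the bath needs neither a protein gel nor further fractionation.

**Action:**

1. Measure GAE in the bath sample itself, since only some of the starting phenolics will have diffused out.
2. Prepare serial dilutions, using bath fluid from the buffer-only bag as both diluent and uninhibited control.
3. Subtract readings from wells without enzyme, and confirm that the sample does not suppress the signal from a product standard.
4. Fit remaining activity against log concentration.
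5. State the result as the IC50 of the diffusible fraction, in GAE, and record the membrane cutoff and dialysis time.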